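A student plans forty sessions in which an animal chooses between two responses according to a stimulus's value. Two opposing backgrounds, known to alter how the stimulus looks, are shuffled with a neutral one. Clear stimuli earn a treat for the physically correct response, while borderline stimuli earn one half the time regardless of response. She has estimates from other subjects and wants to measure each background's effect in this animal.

**What will her plan do over time?** It will probably shrink the measured effects. Mistakes on clear stimuli fall mainly one way per background, so counteracting each illusion wins treats.

**What should she estimate?** After every trial, she should jointly fit each curve's midpoint as perceptual shift plus shared decision bias, fixing the neutral shift at zero and taking priors from the other subjects.

**Where should the rewarded response switch?** It should switch at each background's current perceptual estimate, excluding decision bias. Reporting what it sees then serves the animal best.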